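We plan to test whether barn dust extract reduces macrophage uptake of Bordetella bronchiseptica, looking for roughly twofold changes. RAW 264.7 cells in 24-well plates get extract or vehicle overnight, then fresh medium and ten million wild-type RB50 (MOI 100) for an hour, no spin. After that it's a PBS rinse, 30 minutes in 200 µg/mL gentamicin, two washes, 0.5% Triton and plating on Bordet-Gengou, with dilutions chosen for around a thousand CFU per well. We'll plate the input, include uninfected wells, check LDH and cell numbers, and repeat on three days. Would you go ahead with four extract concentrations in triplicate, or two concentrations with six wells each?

A thousand CFU recovered from ten million is only 0.01 percent of the input, or about one bacterium per hundred macrophages. At that level, a very small surviving extracellular population matters. Bordetella adheres well to cells, and if one rinse leaves 1 to 10 percent of the inoculum, even a 99.9 percent kill would leave 100 to 1,000 survivors. Thirty minutes of gentamicin may not achieve more than that, even at 200 µg/mL, and two washes will not reliably remove attached bacteria. Such a background could flatten a twofold reduction in uptake, or make altered adhesion look like altered uptake.

The listed controls would not reveal this. Input plating verifies the dose, and uninfected wells detect contamination. RB50 can kill macrophages through type III secretion at this MOI, but LDH and cell counts already address that risk, along with extract toxicity. Changing the medium before infection largely removes direct effects of the extract on the bacteria. What remains unmeasured is whether the colonies came from inside cells, and extra replicate wells cannot settle that.

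As for the layout, the three days are the independent repeats. Going from three wells to six reduces only the within-day noise, whereas four concentrations improve the chance of covering the active range and show whether any effect follows dose.

Run one pilot first, with vehicle and the highest extract dose, each with and without cytochalasin D to block uptake, comparing 30 and 90 minutes of gentamicin through to plating the lysates. If blocked wells give less than about a tenth of the unblocked counts at 30 minutes, keep your timing. If only 90 minutes achieves that, with acceptable LDH, use 90. If neither does, measure uptake by differential inside and outside staining instead. Then go ahead with four concentrations in triplicate.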